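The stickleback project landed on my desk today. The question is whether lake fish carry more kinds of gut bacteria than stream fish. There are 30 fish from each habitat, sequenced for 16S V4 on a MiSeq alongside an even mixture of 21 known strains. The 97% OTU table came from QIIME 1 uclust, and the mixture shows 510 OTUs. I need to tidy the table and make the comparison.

I should not tighten the filter until the mixture reads 21. Its abundant strains would survive a cutoff that erases real, rare gut bacteria. I will start by dropping OTUs below 0.005% of total reads and, blind to habitat, see what each fish loses at neighbouring cutoffs. If the mixture remains several times too rich, I will inspect its extras for missed chimeras and contamination, then rerun all the reads through UPARSE, mothur or a denoiser. These usually leave far fewer false sequences than uclust, which can leave hundreds.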